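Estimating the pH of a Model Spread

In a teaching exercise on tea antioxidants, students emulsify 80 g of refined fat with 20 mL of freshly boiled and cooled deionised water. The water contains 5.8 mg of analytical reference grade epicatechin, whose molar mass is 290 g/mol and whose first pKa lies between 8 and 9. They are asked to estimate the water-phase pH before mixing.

The usual approach treats the named compound as the only acid. Its flaw is that it ignores other ingredients, so for commercial tea blends, which may contain added acid, it can come out two or more units too high. Here the epicatechin is reference grade and has no such accompanying ingredients, so the ordinary calculation applies.

The concentration C is 0.29 g/L, or 0.001 mol/L. For a weak acid in pure water, pH = (pKa − log C) / 2, which gives 5.5 to 6.0. Students should record that estimate and proceed.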